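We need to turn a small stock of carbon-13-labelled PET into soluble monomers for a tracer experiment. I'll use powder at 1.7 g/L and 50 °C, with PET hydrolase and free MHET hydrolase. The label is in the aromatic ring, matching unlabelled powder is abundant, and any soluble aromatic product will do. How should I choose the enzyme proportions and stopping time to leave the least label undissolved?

You needn't fear losing label through exchange, since ester hydrolysis leaves ring carbons untouched. Pay attention instead to how your two choices depend on each other. An auxiliary catalyst that prevents a late slowdown may exact a price all along, so the right amount changes with how long you wait.

For you, the late slowdown is inhibition by accumulated MHET, and the price is possible interference with the enzyme attacking the plastic. Adding plenty of helper and stopping the next morning could strand expensive label in the pellet, in return for purity you don't need.

Free MHET hydrolase can hold back conversion through 36 hours even when sparingly dosed, and give an advantage only near 48, at roughly one helper per three PET hydrolases. That isn't found in every laboratory, so rehearse with the unlabelled powder. At a fixed PET hydrolase loading, try ratios of 0, 1:6, 1:3, 1:2 and 1:1. Total the terephthalic acid, MHET and diester BHET every 12 hours for two days, continuing while the mixtures are catching up. Pick the combination of dose and time with the highest total, accepting no helper if that wins, and repeat the series before committing the labelled stock.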